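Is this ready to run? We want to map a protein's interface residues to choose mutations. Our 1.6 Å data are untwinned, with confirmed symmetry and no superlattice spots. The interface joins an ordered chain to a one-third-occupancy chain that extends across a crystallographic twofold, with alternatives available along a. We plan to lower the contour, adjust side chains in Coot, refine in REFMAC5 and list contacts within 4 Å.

**Best answer:** Fractional occupancy makes most people fear twinning, but you have excluded that.

What catches my eye is that two alternatives occupy one region of an averaged image. When superimposed signals are equally faint, any threshold that reveals one reveals the other, and nothing labels which is which.

Your weak chain and its twofold mate are those signals. You could fit a side chain into the mate's density, list a false contact and mutate the wrong residue.

Rebuild in a temporary supercell first. Triple a, so that successive sites hold one orientation, the other and a vacancy, and check that the space-group operators still reproduce this packing. Copy the ordered chains by one and two original translations, and include the weak chain once, all at full occupancy. Reindex as (3h, k, l) and extend the free-R flags to unmeasured reflections, preserving existing assignments. REFMAC5 then fills the missing map terms from the model, separating the molecules. Regenerate the ordered copies from one corrected chain every round. Finally, collapse to the true cell, restore occupancy 0.33 and refine against the original data. List contacts from that model, and deposit it.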